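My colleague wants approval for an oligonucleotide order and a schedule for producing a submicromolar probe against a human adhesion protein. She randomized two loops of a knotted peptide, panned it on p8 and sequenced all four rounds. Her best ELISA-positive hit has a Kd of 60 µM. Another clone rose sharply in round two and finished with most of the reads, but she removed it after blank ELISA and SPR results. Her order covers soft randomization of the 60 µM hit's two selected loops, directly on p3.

Revise the order before setting dates, because it may omit the best parent. With hits this weak, repeated multivalent selection can enrich binding that neither assay detects. Starting affinity also need not predict room for improvement, and moving directly to p3 could lose either lineage. Schedule these stages instead.

1. Most importantly, restore the dominant clone alongside the 60 µM hit. Label it as strongly enriched and provisional, with binding unconfirmed.
2. Titrate its phage to seek a usable signal, then compete with the confirmed peptide. Inhibition suggests overlapping sites, while no inhibition leaves another site possible.
3. Order variants with a single NNK codon at each non-cysteine position, including the untouched loops. Pool them, pan for about two rounds and sequence. For each amino acid at each position, compare the frequency before selection, F0, with that afterward, F1. Score increases as (F1−F0)/(1−F0) and decreases as (F1−F0)/F0. This requires no measurable Kd.
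4. Look for conserved positions, which may support folding or binding, and preferences in untouched loops, which suggest additional contacts. Pan without target too, and abandon the candidate if recovery and preferences stay the same.
5. Fully randomize each untouched loop in its own library, leaving the two original loops fixed. Select on p8 so that avidity retains weak binders.
6. Move about ten improved clones to p3 and keep those exceeding twice background in ELISA. Build p3 libraries from them, randomizing promising secondary loops fully and the original loops with 70:10:10:10 mixtures, which mutate about half the residues. If none is detectable, remain on p8 or change parents.
7. Measure several folded synthetic descendants by SPR, since similar ELISA signals can hide large affinity differences.

Delay the p3 oligonucleotide order until step 6 identifies its templates. The evidence for this approach is thin, and the clone could still be a fast grower, so make the target-free control the first scheduled decision point.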